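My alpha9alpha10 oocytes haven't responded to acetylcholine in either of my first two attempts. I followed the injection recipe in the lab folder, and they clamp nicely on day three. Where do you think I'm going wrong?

My best bet is poor expression from the constructs, especially if they're human, since human alpha9alpha10 is notoriously reluctant in oocytes. Without seeing the recipe, I'd consider these in order:

1. Expression may be low or slow. Inject 10 to 20 ng of each subunit at 1:1, keep the cells at 18 °C and record on days four to seven. Human clones do much better with an alfalfa mosaic virus leader and a poly(A) tail.
2. One RNA may be bad. Alpha10 alone is silent and alpha9 alone gives very little, so check both on a gel. If in doubt, sequence the plasmids and remake capped RNA, confirming the linearisation site and polymerase.
3. Your solutions may be hiding the response. Much of the signal comes from calcium-activated chloride current, so start with 1.8 mM calcium and no BAPTA. Leave out atropine and rinse off gentamicin, as both block this receptor.

Try any remaining cells at -70 mV with brief, fast pulses of fresh 100 µM and 1 mM ACh, three minutes apart. Don't check with nicotine, which is an antagonist here.

Next time, inject proven rat alpha9 and alpha10 RNA alongside yours. If only the rat pair works, mixed pairs will show which subunit is at fault, and if neither works, suspect the solutions or injection. Rat is also your fallback if species isn't critical.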